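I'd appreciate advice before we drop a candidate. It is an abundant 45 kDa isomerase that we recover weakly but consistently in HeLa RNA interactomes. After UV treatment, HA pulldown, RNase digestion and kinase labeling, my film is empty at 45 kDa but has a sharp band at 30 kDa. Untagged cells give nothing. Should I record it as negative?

Scoring only the expected mass misses binding by minor forms that migrate elsewhere. Probe that membrane for HA, expose it long, and look for a match at 30 kDa before blaming another protein. Divide each species' background-corrected, UV-dependent label by its own unsaturated HA signal.

A faster band could be a fragment made after lysis, even if present without UV. Claim a subpopulation only after excluding this through lysate incubation, protease inhibitors and tagging the other end. The full-length protein may still bind, since its RNA could label inefficiently.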